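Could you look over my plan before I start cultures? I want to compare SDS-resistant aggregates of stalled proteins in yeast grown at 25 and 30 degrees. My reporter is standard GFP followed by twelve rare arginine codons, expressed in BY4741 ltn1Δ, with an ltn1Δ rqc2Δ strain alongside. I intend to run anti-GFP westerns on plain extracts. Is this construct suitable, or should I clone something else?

Keep your construct. Reporter choice becomes troublesome when Ltn1 is present: lysines must be removed to favour CAT tailing, and lysine-free GFP accumulates poorly, which calls for a tolerant carrier such as Protein A ZZ. Your strains lack LTN1, so ordinary GFP can keep its lysines and still acquire tails and aggregate.

Grow both strains at each temperature, clear extracts at about 1,000 g for five minutes, boil in SDS and blot the whole gel, including the stack. Compare the slow aggregate smears, using the double deletion to confirm their dependence on Rqc2.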